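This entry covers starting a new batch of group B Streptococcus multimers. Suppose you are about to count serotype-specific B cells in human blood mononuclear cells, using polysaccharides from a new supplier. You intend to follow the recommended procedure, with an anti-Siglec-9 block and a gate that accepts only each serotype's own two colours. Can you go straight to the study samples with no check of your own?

Keep that procedure, but check each new preparation first. Blocking reduces the multi-serotype B cells these sialylated probes stain, but Siglec-9 is only part of the cause.

1. Fc-block and surface-stain one spare sample, then divide it in three, so donor differences cannot affect the comparison.
2. Leave one tube untreated. Give the others 10 µg/mL isotype control or 10 µg/mL anti-Siglec-9, to distinguish blockade from merely adding antibody.
3. Incubate with 2.5 µg/mL multimers on ice for 30 minutes.
4. Tally exact-pair and multi-serotype cells separately, since accepting all double-positives would mix them.
5. Compare multi-serotype cells. A decrease confined to the blocked tube supports a Siglec-9 contribution. An equal decrease with isotype suggests a non-specific effect. No decrease could mean other Siglecs, another source or an ineffective block.
6. Compare exact-pair counts. If they hold steady while multi-serotype cells decline, blocking adds little to the gate, although this does not prove specificity.
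7. File the comparison with the batch record, then run study samples with both block and gate.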